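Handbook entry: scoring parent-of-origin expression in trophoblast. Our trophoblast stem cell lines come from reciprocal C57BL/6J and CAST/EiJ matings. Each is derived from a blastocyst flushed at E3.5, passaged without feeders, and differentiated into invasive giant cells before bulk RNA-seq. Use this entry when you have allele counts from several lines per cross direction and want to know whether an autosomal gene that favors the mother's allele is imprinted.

Call imprinting directly from the reciprocal allele counts.

1. Skip decidual correction. In dissected placenta, adhering maternal interface cells can mimic imprinting even after that correction. These lines came from unimplanted blastocysts and contain no such cells.
2. Subtract the CAST allele's share when paternally inherited from its share when maternally inherited, because this cancels strain effects.
3. Require a significant absolute difference of at least 0.4 across independent lines, because single lines can drift.
4. Report passing genes as imprinted in these cultures, since all their transcripts come from trophoblast.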